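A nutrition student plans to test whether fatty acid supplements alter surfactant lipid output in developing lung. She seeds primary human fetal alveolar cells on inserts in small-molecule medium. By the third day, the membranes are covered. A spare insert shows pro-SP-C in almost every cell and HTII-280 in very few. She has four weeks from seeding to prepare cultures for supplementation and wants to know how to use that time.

Such staining arises because immature fetal cells broadly express surfactant proteins together with podoplanin and aquaporin 5. A type I-like sheet closes first, and HTII-280+ type II cells collect on it over the following days.

Question 1. Air promotes surfactant production, so why should she leave the apical medium in place?

Answer: Her type II population is still small, whatever pro-SP-C suggests, and it increases more under liquid. Lifting now would leave fewer type II cells for her experiment. Lifting later maintains the larger population while maturing it.

Question 2. What procedure should she follow from seeding to use?

Answer: She should coat inserts with growth factor-reduced Matrigel and plate 50,000–60,000 cells/cm². The medium should contain CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide at every stage and be renewed every two to three days. Most importantly, both compartments stay filled until day 14. She then empties the upper one and runs her experiment between days 21 and 28. With a tighter deadline, she could lift on day 7 and begin on day 14.

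Question 3. How can she confirm that this suits her cells?

Answer: The evidence behind the timing is slim, so each lot needs checking. She should stain submerged inserts on days 3, 7, 14, and 21, using HTI-56 for type I cells and HTII-280 for type II cells. The type II percentage is 100 × HTII-280+ cells / total nuclei, and its plateau sets the lifting day. Counts per area reveal whether a rise merely reflects loss of other cells. Inserts of equal age that were lifted early or never lifted distinguish the effect of air from that of time. Finally, she should image junctions and measure phosphatidylcholine. Homogenates show only lipid content, so any claim about secretion requires apical washes.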